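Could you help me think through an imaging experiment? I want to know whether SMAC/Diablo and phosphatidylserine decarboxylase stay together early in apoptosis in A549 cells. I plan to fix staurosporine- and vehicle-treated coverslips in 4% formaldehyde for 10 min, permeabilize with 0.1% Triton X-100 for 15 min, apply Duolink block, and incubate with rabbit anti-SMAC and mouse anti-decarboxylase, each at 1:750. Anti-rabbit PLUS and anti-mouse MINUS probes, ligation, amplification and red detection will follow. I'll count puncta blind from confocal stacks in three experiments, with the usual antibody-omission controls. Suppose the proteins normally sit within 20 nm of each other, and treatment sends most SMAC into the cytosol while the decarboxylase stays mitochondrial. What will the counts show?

A Duolink punctum forms when two antibody-bound probes lie close enough, within roughly 40 nm, to template a DNA circle that is then amplified. It reports proximity at fixation and does not require direct binding. Proteins within 20 nm should therefore give signal, and formaldehyde followed by 0.1% Triton ordinarily allows antibodies to reach SMAC in the intermembrane space and the decarboxylase on the inner membrane.

Released SMAC could conceivably keep generating puncta through chance encounters. To conceal the change, however, it would have to be nearly as concentrated around the decarboxylase as before. Release dilutes it from a very small compartment into the much larger cytosol, so such encounters should contribute little. Any cytosolic SMAC lost during permeabilization would already have left its partner and would not alter the interpretation.

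Staurosporine also shrinks and rounds cells, which can merge neighbouring puncta and lower counts even if the proteins stay together. This would matter most with dense signal or advanced apoptosis. In early, still-attached cells imaged as complete stacks with resolvable spots, it should be modest beside the departure of most SMAC. If there were no separation, such cells would retain roughly the vehicle count, with the puncta simply packed closer together.

The counts should show clearly fewer puncta per cell after staurosporine, with vehicle cells displaying abundant puncta in a mitochondrial pattern. Treated cells should retain some signal above the omission controls from unreleased SMAC and background. Because release tends to be rapid and extensive within each cell but asynchronous across the culture, a mixture of strongly depleted and nearly normal cells is likely. The decrease need not be proportional to the SMAC released, but it will correctly indicate that the two proteins largely separate.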